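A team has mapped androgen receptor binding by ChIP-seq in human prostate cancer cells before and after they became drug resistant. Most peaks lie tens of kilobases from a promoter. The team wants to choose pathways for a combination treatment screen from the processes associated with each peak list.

That choice rests on enrichment, which counts peaks through genes. Distal peaks often mark enhancers, which can loop past neighbors, so documented links add information. Yet a link is documented only if some assay detected it, so many functional peaks have none. Dropping them erases signal, while proximity still identifies many targets.

It follows that a peak should take its linked genes when it overlaps a linked enhancer, at its original, unpadded width, and the gene with the nearest start site otherwise. Test these complete assignments with Poly-Enrich, adjusting for assigned length.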